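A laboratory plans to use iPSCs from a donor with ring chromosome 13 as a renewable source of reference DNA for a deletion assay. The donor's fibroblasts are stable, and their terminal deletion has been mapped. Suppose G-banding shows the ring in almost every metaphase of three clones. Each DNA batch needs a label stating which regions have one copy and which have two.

**Can the labels be copied from the donor's map?**

No. In iPSCs, a ring chromosome can gain or lose segments even when the donor fibroblasts are stable, and sibling clones can differ.

**Why doesn't the banding settle it?**

It establishes that dividing cells carry a ring, but it can greatly understate changes in dosage along that chromosome.

**What should the laboratory do?**

Run a copy-number array on each clone's actual DNA batch, and read it against the donor profile and at least 25–50 banded metaphases. Keep the donor's breakpoints where they match. Otherwise, relabel the batch or use a verified clone.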